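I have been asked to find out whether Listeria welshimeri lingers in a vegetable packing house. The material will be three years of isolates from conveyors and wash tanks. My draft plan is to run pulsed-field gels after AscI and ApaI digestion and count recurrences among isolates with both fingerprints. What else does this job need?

It needs a tally of ApaI failures by AscI type and run. In dairy L. innocua, requiring both fingerprints discards some long-term residents, so I should check for that here. A strain property is the favoured explanation there, ahead of random technical faults, with methylated sites and poorly lysed or inhibitor-laden plugs as candidate mechanisms. I will digest fresh, well-washed plugs of any failures with each enzyme, beside a control that ApaI cuts. Only if those isolates alone fail ApaI again will I change schemes, first trying AscI typing with them retained as "ApaI non-typeable".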